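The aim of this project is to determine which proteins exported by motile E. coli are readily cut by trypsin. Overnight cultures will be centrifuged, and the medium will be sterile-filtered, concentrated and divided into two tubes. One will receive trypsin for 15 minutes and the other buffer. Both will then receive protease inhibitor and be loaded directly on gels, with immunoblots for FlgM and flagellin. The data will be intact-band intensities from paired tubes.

We will divide each treated band's intensity by its paired control and interpret a decrease as cleavage. Unequal starting material would be a concern if trypsin met live, washed cells, where it can alter the release or recovery of exported proteins and leave FlgM detectable only after treatment. Here the cells are removed before the split, and nothing is filtered afterward. Both tubes therefore begin with the same accumulated protein, and the control is a valid baseline. We will report the fraction remaining intact for each culture, without further adjustment.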